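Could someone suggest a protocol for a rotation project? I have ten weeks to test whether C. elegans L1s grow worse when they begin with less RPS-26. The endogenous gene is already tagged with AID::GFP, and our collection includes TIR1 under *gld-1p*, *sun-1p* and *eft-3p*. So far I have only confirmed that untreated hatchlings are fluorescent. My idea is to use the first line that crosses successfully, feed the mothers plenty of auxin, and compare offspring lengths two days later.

Make the *sun-1p* cross. This matters more than how much auxin you use. The *gld-1p* line can yield hatchlings with a full complement of RPS-26 even at 1 mM, for reasons still unknown. The *eft-3p* line does deplete it, but also hits the mother's soma. With *sun-1p* you target the germline and early embryo.

1. Get both the tagged gene and *sun-1p::TIR1* homozygous.
2. Keep mothers off auxin until L4, then transfer them to 250 µM IAA for 24 hours at 25°C. Leave some of the same strain untreated, because the tag itself makes worms slightly smaller.
3. Place 1.5- to 2-fold embryos singly in auxin-free chambers with plenty of food, and image every 10 minutes. Plan on roughly 100 animals per condition, spread over three experiments.
4. At hatching, subtract background from total fluorescence, divide by body area, and normalize to the control mean. You want 0.85-0.90. Adjust around 250 µM if needed, but if high doses do nothing, switch drivers.
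5. Straighten each outline and estimate volume assuming rotational symmetry: V = Σπ(w/2)²Δx, where w is the width of each slice and Δx its length.
6. Smooth the volumes with a three-point median filter. Use robust regression of ln V against time, from about 2.5 to 6 hours after hatching, to get the specific growth rate.
7. Check that dimmer individuals tend to grow more slowly, allowing for plenty of scatter, and that fluorescence and growth recover together.

Drop the two-day endpoint. The larvae mostly catch up in protein level and growth rate during L1, so you could miss a real effect.

The driver advice comes from limited work on this one protein, with unmatched treatments, so let step 4 confirm it in your hands. Also, describe your result as the effect of hatching with less protein. This design cannot separate reduced loading by the mother from degradation in the embryo.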